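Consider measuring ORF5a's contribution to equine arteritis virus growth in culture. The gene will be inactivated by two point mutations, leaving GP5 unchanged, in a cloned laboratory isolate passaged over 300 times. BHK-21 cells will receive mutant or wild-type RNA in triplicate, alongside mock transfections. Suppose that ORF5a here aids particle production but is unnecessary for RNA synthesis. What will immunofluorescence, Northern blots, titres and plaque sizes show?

The useful distinction is between what happens inside the initially transfected cells and what requires spread. Transfected RNA bypasses entry, so a protein that only aids particle production should leave the first round of RNA and protein synthesis intact. Later, wild-type virus will reach more cells, which could make the mutant look deficient in RNA synthesis. You can avoid that by comparing blots within the first cycle, at roughly 12 hours or earlier.

Long passage could have reduced the isolate's dependence on an accessory protein, but you are supposing that ORF5a still helps in this background, so that history limits extrapolation to horses without erasing the difference. Reversion could also narrow the gap, because only two bases are changed. Revertants would have to arise and then overtake the mutant, which is much more likely on further passage than in an early harvest. Any large mutant plaques would be worth sequencing.

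Expect early immunofluorescence for replicase and structural proteins, including GP5, in similar proportions of mutant and wild-type cells, followed by slower spread of the mutant. Early Northern blots should show the genome and the full nested set of subgenomic RNAs at similar levels. The mutant should still yield infectious virus, but with lower titres and smaller plaques, although the size of the reduction cannot be predicted from this information. Mock cultures should be negative throughout. Together, these results would place ORF5a's contribution after RNA synthesis.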